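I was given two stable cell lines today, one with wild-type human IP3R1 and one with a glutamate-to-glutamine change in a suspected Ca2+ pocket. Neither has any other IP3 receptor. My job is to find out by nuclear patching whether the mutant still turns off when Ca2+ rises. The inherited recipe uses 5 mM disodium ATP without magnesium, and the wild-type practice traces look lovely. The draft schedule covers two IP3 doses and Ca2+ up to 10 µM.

Could this schedule miss a real defect? I think so. The receptor's Ca2+ sensitivity follows free ATP, and without magnesium I would be at roughly thirty times its 150 µM EC50. That can make a faulty channel turn off normally at either IP3 dose.

So my main series gets 100 µM Na-ATP, no Mg2+ and 1 µM IP3. I should lose little peak activity, but the curve will slide right, and stopping at 10 µM Ca2+ could miss the descent entirely. I'll use 0.05, 0.2, 1, 10, 30, 100 and 300 µM, going higher if necessary, and spend most patches where wild type declines.

I can't reuse the old calcium additions, since ATP was doing some buffering. I need a suitable chelator and measured free Ca2+ for each solution.

I'll fit the rise and fall separately, looking for a normal rise followed by excess mutant activity. Then I'll repeat at 5 mM ATP, confirm any difference at 10 µM IP3 and check for silence without IP3. The masking is documented for just one site, so my two ATP series will tell me whether it applies here.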